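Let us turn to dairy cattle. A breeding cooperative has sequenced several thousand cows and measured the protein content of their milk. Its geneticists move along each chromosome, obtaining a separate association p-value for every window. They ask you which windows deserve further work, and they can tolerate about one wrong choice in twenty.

Validate your control generator together with your score. Simulate hundreds of traits from these cows' genotypes, run the entire selection, and average the fraction of chosen windows lacking causal variants, scoring empty lists zero. You want five percent or less. Why bother? Synthetic controls called knockoffs can be too easily beaten on marginal p-values when a hidden Markov model generates them, even with 50 states, for common and rare alleles alike. Prefer sequential regression: predict each variant from neighbors outside its tight cluster and their finished knockoffs, then add back shuffled residuals.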